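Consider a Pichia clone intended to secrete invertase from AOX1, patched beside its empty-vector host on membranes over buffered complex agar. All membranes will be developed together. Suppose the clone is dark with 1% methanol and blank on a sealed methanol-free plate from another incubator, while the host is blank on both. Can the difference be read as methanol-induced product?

Read it as induced product, using the ordinary comparison. A patch's color comes from assay background, product made without added methanol, and extra product made on induction.

The uninduced plate fails as a negative when the second contribution is visible, as with an albumin-secreting MutS strain that stains fully without added methanol. Here the uninduced clone matches the blank host, so that contribution is undetectable. The host is also blank with methanol, so background is negligible. Only the third contribution remains. Keep the methanol-free control and take the clone on to its Western.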